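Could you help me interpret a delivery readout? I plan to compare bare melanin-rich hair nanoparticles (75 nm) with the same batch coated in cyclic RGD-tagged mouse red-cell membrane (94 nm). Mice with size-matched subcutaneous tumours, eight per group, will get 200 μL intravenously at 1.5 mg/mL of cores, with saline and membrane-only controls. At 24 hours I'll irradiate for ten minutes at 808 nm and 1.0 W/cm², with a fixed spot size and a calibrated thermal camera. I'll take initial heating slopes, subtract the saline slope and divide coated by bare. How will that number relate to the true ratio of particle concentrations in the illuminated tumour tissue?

Let's follow the cores from syringe to camera. Each particle group receives 300 μg from the same batch, so we start with equal amounts of absorber. Much goes to liver and spleen, and some reaches the tumour. Those losses are part of the delivery difference we want, and melanin is durable enough that what arrives should still absorb at 24 hours. Any particles still in tumour vessels count too, so we are measuring tissue content rather than cellular uptake.

Next the light arrives. Could the coat change the heat produced per core? We've added roughly 10 nm of lipid and protein per side, which barely absorbs at 808 nm. Melanin still turns nearly all its absorbed light into heat, and that heat crosses such a thin shell almost instantly. To mimic a twofold delivery gain, the coat would have to double the heating per core, whereas a small optical change is all we'd expect.

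Could particles near the surface shade those below? If we assume roughly 1 to 10% of the dose per gram, we have 3 to 30 μg/g. That can add absorption comparable to the tissue's own, but light should still penetrate millimetres. The more heavily loaded tumour will have somewhat less light available per particle, which modestly compresses the ratio without reversing it.

Finally, heat spreads and blood carries it away. Those losses shape the ten-minute plateau, but matter much less over the first seconds. Subtracting the saline slope removes heating by skin and blood, and the membrane-only group checks that the coating material hasn't shifted that background. We do need the bare slope to stand clearly above saline, since the difference is our denominator.

We can therefore expect your number to approximate the true coated-to-bare concentration ratio in the illuminated tissue, weighted towards its superficial part. A value of two means about twice the concentration, with a mild underestimate possible at high loading.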